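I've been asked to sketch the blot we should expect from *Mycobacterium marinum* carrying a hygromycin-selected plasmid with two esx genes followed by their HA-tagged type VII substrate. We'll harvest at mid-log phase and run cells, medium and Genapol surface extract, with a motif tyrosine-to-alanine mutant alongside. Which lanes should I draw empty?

Drawing an empty lane assumes that something suppressed is entirely gone, but whatever survives suppression can still give a strong signal. Mouse kidney keeps high phosphatase activity, from an unidentified enzyme, after the heat and inhibitor meant to silence it.

Here the suppression is one substitution. If the mutant stays extractable, I could write off the whole wild-type band as background.

That can happen with this motif, although the evidence is thin and the mechanism unresolved. I'll draw the mutant's medium empty and its extract as possibly full strength. For a lane more likely to be blank in both, I'll delete both esx genes, leaving the promoter, ribosome-binding site and tagged substrate intact. I'll accept that control only if the substrate shows in cells and in neither exported fraction.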